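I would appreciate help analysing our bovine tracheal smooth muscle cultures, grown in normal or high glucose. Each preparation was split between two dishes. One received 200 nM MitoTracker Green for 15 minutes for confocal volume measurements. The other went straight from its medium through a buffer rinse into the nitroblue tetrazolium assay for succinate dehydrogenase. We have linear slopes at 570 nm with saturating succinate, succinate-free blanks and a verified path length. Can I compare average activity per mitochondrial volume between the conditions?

Yes, you can use the ordinary calculation. MitoTracker Green can lower maximal succinate dehydrogenase activity when cells are stained first and those same cells are then assayed, even after thorough washing. Your rates come from dishes that never received the dye, so it cannot have affected them. There is no reason to relabel or repeat anything.

1. Take each cell's slope in optical density per minute and subtract the matching succinate-free slope.
2. Divide the remainder by the product of 26,478 M⁻¹ cm⁻¹ and your path length in centimetres. This gives formazan production in moles per litre per minute.
3. In the stained dish, calculate each cell's mitochondrial volume as a fraction of its total volume, using consistent deconvolution and thresholding.
4. For each preparation and glucose level, divide the mean rate by the mean volume fraction from its partner dish.

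Compare those ratios between conditions, with independent preparations as your replicates. They are population averages, which is what you asked for. Describe them as enzyme capacity under assay conditions, since the reaction does not measure ongoing respiration.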